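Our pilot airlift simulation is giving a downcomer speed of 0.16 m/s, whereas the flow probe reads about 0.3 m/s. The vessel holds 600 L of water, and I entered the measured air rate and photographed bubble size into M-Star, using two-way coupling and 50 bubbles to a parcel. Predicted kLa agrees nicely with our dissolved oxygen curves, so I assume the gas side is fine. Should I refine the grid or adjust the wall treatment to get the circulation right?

Leave the grid and walls for now. Half the speed with a good kLa is just what M-Star's default parcel scaling tends to produce. The liquid feels N^n bubbles' worth of force from a parcel of N, and with n = 0.5 that is about seven of your 50. Oxygen transfer conceals the shortfall because the weakened loop carries gas out more slowly.

Start by reading the third-law coupling exponent in your case file, since versions may differ. If it is 0.5, raise it to 1 and repeat the run with nothing else altered. For a pilot vessel, that should give nearly the same velocity as tracking bubbles singly, with kLa perhaps slightly lower.

Next, run a single-bubble reference and tabulate mean velocity, holdup and kLa for both cases beside your measurements. If the simulations agree with each other but still miss the probe, turn to the grid and walls.

Before carrying the setting over to an industrial reactor, test its stability again. Concentrated parcel forces can upset the free surface there, and any cell with a gas fraction above one is a warning.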